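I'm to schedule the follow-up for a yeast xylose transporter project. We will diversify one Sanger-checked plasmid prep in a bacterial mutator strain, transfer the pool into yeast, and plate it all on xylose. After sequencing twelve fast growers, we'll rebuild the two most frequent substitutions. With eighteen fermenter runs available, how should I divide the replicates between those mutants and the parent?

Replication only pays if I've picked the right mutants, and that choice rests on twelve isolates funnelled through the same steps. Evidence with a common dependency tends to err in unison. Antibody-based surveys of DNA binding, for instance, can keep missing the same sites, possibly because the same machinery blocks each attempt.

Here the dependency is the plasmid pool. Anything abundant in it will recur among fast growers, so I might spend the fermenter time measuring passengers precisely while useful changes stay in the freezer.

In error-prone PCR libraries, a minor template variant can dominate before selection and appear in all the otherwise distinct winners despite being neutral. For a mutator strain this is only my suspicion, but the prep's sequence can't establish frequencies after growth and two transformations. I'll plate some yeast on glucose, selecting only for the plasmid, and sequence four random clones with the winners. That should expose any dominant background. I'll prioritize changes absent from those four, and test them and the shared ones singly in a verified parent in small cultures. Then I'll book six runs each for the parent and the best two.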